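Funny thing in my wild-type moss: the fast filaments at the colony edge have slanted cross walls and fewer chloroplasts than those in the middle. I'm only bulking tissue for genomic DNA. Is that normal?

Yes, that's normal. The fast filaments with slanted cross walls and fewer chloroplasts are caulonemata, which the colony makes as it spreads. The greener ones in the middle, with perpendicular walls, are chloronemata. Both give the same genomic DNA, so harvest them together.

If you need more tissue, blend it and spread it on cellophane over BCD medium with 5 mM ammonium tartrate, which favours soft, dense chloronemal growth. Harvest after about a week, since old, browning tissue gives dirtier DNA. Press it well between filter papers before freezing, as excess water makes it hard to grind and dilutes the extraction buffer.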